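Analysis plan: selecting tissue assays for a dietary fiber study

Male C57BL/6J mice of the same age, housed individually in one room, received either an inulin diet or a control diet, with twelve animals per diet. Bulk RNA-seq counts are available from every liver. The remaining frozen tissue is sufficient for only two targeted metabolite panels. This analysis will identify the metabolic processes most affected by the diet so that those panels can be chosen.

These mice share a genotype, sex, age and environment, so dispersion may be low. In that case, abundant genes receive outsized signal-to-noise scores that vanish when diet labels are permuted. Standard GSEA could then direct our tissue toward falsely enriched pathways, even with twelve animals per diet.

The permutation type will therefore be fixed before any enrichment results are viewed.

1. Dispersions will be estimated in edgeR from raw counts.
2. After median-of-ratios normalization, each gene will be scored as its difference in means divided by the summed standard deviations. Scores will be boxplotted in successive 1,000-gene bins of mean count. This plot will decide borderline cases.
3. Steady widening beyond the lowest counts will trigger preranked GSEA, using all expressed genes, signed scores, classic scoring and gene-set permutation. A flat profile with dispersions mostly above 0.1 will permit phenotype permutation.

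Which test controls errors better overall is unsettled, since gene-set permutation ignores correlation between genes. Panels will be commissioned only for pathways that camera also supports and that extend beyond a few highly expressed genes.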